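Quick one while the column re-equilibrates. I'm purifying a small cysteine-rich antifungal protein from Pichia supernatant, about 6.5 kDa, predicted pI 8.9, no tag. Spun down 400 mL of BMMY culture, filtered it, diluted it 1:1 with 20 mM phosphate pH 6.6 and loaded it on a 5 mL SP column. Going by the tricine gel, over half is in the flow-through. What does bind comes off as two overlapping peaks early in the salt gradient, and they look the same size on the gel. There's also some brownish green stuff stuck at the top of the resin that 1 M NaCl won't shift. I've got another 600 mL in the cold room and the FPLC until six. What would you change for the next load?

Lower the salt and the pH. BMMY contains 100 mM phosphate, so a 1:1 dilution probably leaves the conductivity too high, which explains both the flow-through and the early elution.

- Dilute with water to about 5 mS/cm or below, usually three- to fivefold, adjust to pH 5.0 with acetic acid, and filter again. Equilibrate in 20 mM sodium acetate, pH 5.0.
- Watch the clock, because 2.4 L takes eight hours at 5 mL/min. Load what fits today, or stir the lot with loose SP resin for an hour and pack that. Ultrafiltration with a 3 kDa or smaller cutoff is another option.
- Wash to baseline, then run 0 to 0.6 M NaCl over 20 column volumes and finish at 1 M.
- The colour is probably ordinary Pichia pigment. Clean with 0.5 M NaOH in reverse flow, before loading if time allows. Some staining is harmless if pressure is normal.

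Keep the two peaks separate for intact mass and activity testing. Incomplete alpha-factor processing is my first guess if you use that leader, followed by clipping or disulfide isomers.

Save the first flow-through for reloading, and collect the next in fractions. Late breakthrough means overloading, while immediate leakage means you should dilute further or try pH 4.5.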